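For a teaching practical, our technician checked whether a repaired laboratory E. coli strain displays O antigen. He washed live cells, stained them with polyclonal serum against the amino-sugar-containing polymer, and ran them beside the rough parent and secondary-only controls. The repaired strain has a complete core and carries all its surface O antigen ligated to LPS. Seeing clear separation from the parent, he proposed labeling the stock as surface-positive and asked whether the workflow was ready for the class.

Keep the live stain and accept his reading. Treatment with dilute formalin ahead of the washes matters when a deep-rough strain holds an amino-bearing polymer only as loose capsule, which handling can apparently dislodge. In this strain the chains are ligated to LPS, which anchors them in the membrane throughout staining. An overnight fix would therefore solve no problem here. Have the students calculate stained mean fluorescence minus secondary-only mean fluorescence for each strain, keep the rough parent as their negative control, and describe the signal as surface O antigen.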